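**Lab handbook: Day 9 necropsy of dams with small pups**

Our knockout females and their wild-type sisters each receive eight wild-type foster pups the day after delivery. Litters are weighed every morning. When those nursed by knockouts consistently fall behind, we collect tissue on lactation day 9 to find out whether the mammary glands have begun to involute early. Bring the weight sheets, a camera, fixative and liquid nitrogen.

1. **Document before dissecting.** Note pup losses and suckled teats, then inspect and photograph all five pairs. A gland that pups abandon involutes by itself, so you will need this history.
2. **Take and weigh both thoracic #3 and inguinal #4 from every dam.** This step matters most. The customary #4 sample can have normal markers while #3 in the same animal has largely regressed, leaving the litter underfed.
3. **Keep every position separate.** Pooling, swapping positions or rejecting a thin, unsuckled gland can erase the finding. Add any other abnormal gland and its wild-type counterpart.
4. **Fix the left side and snap-freeze the right.** Consistency keeps side from being confused with genotype. If a pair looks uneven, divide each gland between treatments. Clear muscle from #3 and the lymph node from #4 before freezing, as both contaminate extracts.
5. **Give both positions the whole panel.** Score alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Call involution when alveoli are lost, pSTAT3 and cell death rise, and pSTAT5 falls. Casein can stain strongly even when delivery is inadequate.
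6. **Compare like with like.** Test genotypes within each position, with the dam as the unit, because her glands are not independent replicates. A regional claim requires showing that the within-dam gap between #3 and #4 changes with genotype.
7. **Follow up the result.** For a regressed #3, review step 1, since pup loss can precede or follow gland failure. Section virgin and late-pregnant #3 glands to exclude poor development. Normal findings at both positions shift attention to milk composition, ejection and maternal behavior.
8. **Name the positions in your report.** A negative #4 result applies only to #4. The evidence for regional involution is slim and does not show that #3 always fails first, so assess each line afresh.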